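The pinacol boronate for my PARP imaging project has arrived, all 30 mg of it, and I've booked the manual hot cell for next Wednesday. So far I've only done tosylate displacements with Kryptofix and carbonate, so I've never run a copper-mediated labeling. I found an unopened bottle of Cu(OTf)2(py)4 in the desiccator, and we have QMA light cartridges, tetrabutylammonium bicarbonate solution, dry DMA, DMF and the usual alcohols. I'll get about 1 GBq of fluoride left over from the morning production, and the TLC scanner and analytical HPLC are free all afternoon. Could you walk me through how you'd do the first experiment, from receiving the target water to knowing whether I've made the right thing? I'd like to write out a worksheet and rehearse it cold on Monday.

I'd run small aliquots with minimal base, since your usual Kryptofix/carbonate suppresses this chemistry.

Trap the fluoride on a bicarbonate-conditioned, water-rinsed QMA. Back-elute with about 5 µmol of tetrabutylammonium bicarbonate in 1 mL of aqueous acetonitrile, dry azeotropically at 100 °C, and redissolve in 0.8 mL of n-butanol.

Add 0.2 mL to 10 mg of copper complex, freshly dissolved in 0.2 mL of DMA, and stir for 5 minutes at room temperature. Then add 8 µmol of boronate, freshly dissolved in another 0.2 mL of DMA. This order can improve conversion with little precursor, possibly because a copper fluoride complex forms first. Cap under air and heat at 110 °C for 20 minutes. Cool, quench with aqueous acetonitrile, run radio-TLC for conversion, and confirm identity by HPLC co-injection with the fluorine-19 standard. Below 10%, repeat with half the fluoride aliquot at 120 °C.

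On Monday, use that standard to establish both separations, since protodeboronated material elutes close to product, and rehearse without precursor.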